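In a fetal mouse gonad, a cell that stains for Foxl2 but not Sox9 is usually scored as an ovarian granulosa cell. During sex reversal, however, a separate group of supporting-like cells can expand and pass the same test. They appear to stray from their usual location too, so counting only in the right place still inflates the total.

Immunologists meet something similar. In blood, helper T cells bearing both CD25 and CD127 are mostly conventional cells. In breast tumours they can resemble regulatory cells, possibly because they are converting, and the blood rule exaggerates the kinship between the lineages. In both cases, a trusted label admits outsiders once circumstances change.

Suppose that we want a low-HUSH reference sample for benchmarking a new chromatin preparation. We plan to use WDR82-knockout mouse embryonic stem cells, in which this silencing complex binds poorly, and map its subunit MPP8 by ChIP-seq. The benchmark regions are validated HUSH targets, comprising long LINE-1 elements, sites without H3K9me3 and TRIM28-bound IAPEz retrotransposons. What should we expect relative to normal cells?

Here too, one label defines what is counted, and anything else wearing it will join the total. MPP8 is the label, and the outsiders are MPP8 molecules bound without HUSH. Choosing validated targets helps no more than choosing the right part of the gonad, because both kinds share those addresses.

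The direction has to be learned by measurement. In this knockout, MPP8 falls at LINE-1 and H3K9me3-negative targets, but rises at TRIM28-bound IAPEz elements while HUSH is being lost. A sound preparation could therefore fail the benchmark.

Map TASOR, the defining HUSH subunit, in both normal and knockout cells, preferably through a tag on the endogenous gene. Split the MPP8 results by TRIM28 occupancy, keep LINE-1 and IAPEz apart, and judge HUSH loss by the fall in TASOR.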